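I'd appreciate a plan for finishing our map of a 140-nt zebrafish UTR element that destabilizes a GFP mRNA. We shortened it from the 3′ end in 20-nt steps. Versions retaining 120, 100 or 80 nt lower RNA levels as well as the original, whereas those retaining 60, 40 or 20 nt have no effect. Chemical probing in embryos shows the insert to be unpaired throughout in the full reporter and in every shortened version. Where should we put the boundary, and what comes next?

Put the 3′ boundary between positions 60 and 80, and carry on with the 80-nt construct.

A run of inactive truncations can mislead when the cuts leave part of a folded domain that mispairs with the functional sequence. In that case, removing the rest of the domain may restore activity. Your probing, however, shows an unpaired insert in every construct, including those that fail. There is no partly removed structure to clear away, so the ordinary reading applies.

Refine the edge with endpoints at 65, 70 and 75. For each, calculate (construct − no element)/(full length − no element), which works for a destabilizer because both differences are negative when it is active. Choose the threshold from the spread of your controls and keep the shortest version that reliably meets it.

Next, trim from the 5′ side, combine the two trims, and confirm that the fragment still depends on the same decay pathway. Then look for short motifs within it, comparing deletions with scrambled replacements of equal length to separate sequence requirements from spacing.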